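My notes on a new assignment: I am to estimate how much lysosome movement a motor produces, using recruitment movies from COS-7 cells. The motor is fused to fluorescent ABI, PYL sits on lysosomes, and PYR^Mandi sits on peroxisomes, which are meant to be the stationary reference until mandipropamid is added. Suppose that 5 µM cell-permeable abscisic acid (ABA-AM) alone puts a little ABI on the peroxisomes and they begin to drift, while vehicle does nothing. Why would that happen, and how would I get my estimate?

The natural first move would be to call the peroxisome drift background and subtract it. I should not, because my reference may be receiving motor too. In COS-7 cells, 5 µM ABA-AM weakly induces ABI binding to PYR^Mandi. Subtracting motor-driven movement would make me underestimate the lysosome response.

I know that this binding happens, but I do not know why. Perhaps the engineered pocket still has some affinity for abscisic acid, or perhaps the receptor joins ligand-bound PYL–ABI complexes. I cannot build a correction on either guess.

I need wells expressing each receptor alone with the ABI fusion, treated with vehicle, ABA-AM or mandipropamid for the length of a movie. I will try 200 nM ABA-AM first. It is workable in these cells, but some cross-activation remains, and I must check that lysosomes still recruit enough motor.

Then I will look at movement with both receptors present. If the peroxisomes behave as they do in vehicle, I will calculate my estimate from new movies at that dose. If no dose works, I will move lysosome recruitment to the gibberellin system.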